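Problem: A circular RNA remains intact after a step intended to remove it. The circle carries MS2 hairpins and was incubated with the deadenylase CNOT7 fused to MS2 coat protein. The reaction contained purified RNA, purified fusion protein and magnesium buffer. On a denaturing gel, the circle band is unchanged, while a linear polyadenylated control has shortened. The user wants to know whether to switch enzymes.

Switch to an endonuclease. The ordinary explanation is correct here: CNOT7 trims poly(A) from a free 3′ end, and a circle offers none. The shortened control shows that the enzyme is active.

Substrate reasoning can mislead when you choose a tethered repressor for use inside mammalian cells. There, CNOT7 or DCP1A can strongly lower a circle's protein output, and CNOT7 represses even without catalytic activity, possibly by recruiting other machinery. This reaction, however, contains only purified RNA and one protein in buffer. It has no partners to recruit and no translation to repress, so catalytic specificity decides the outcome.

To remove all RNA, add RNase A under the supplier's recommended conditions. To cut the circle selectively, anneal a complementary DNA oligonucleotide to an accessible region and add RNase H, then follow with RNase R if the opened RNA must also be digested. Run treated and untreated samples side by side on a denaturing gel, and confirm that the circle band disappears. Adding more CNOT7 or substituting DCP1A will not help.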